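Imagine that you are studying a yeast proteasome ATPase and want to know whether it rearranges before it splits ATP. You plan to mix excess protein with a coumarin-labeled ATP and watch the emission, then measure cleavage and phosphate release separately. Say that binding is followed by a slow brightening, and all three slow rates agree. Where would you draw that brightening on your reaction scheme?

Run the experiment again with ATPγS bearing exactly the same coumarin, and verify chemically that almost none is hydrolyzed while you watch. That asks whether the brightening can happen without cleavage.

Why aren't three matching rates enough? Think of people passing through a slow turnstile and then an open door. They go through both at the same rate, and that rate tells you nothing about which comes first. Fast cleavage likewise takes on the pace of a slow step ahead of it.

Vary the protein concentration too, and make sure that the slow rate stays put. And don't swap dyes for convenience, because one dye may miss a phase that another reports. This approach places a step before cleavage in the helicase RecD2. For your ATPase the answer is open, which is why you run the test.

If the brightening disappears, it could be cleavage itself, but you haven't proved that, so leave its position undecided. If it persists with hydrolysis suppressed, and its rate is independent of protein concentration, draw it between binding and cleavage.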